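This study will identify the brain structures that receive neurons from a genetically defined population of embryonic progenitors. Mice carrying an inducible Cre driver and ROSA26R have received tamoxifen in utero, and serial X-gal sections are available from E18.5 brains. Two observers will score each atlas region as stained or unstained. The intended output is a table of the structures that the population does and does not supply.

Unstained regions will be entered as "no contribution detected with this driver, timing and reporter," and any stronger claim will require the checks below. Direct scoring cannot separate missing descendants from failed recombination or undetectable reporter expression.

Recombination takes priority, since ROSA26R covers most adult forebrain neurons when the driver is suitable. We will establish that Cre acts efficiently in progenitors before the relevant neurons are born, remove any neomycin cassette remaining in the driver, and compare inductions on consecutive days.

Where a conclusion still depends on a negative region, the driver will also be bred to Tau-lox-STOP-lox-mGFP-IRES-nLacZ. The two crosses will be compared at E18.5 under the same tamoxifen regimen and at equivalent section levels. Signal confined to the Tau cross will be scored as a probable ROSA26R false negative, subject to no-tamoxifen controls and Cre in situ hybridization. Progenitors will be located with ROSA26R because the Tau reporter misses them.

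This local comparison is needed because reports of ROSA26R's completeness conflict. Evidence that it misses neurons is qualitative, unexplained and drawn from Fgf8-CreER and Fgf17-CreER lineages. It may not apply to ours and will not be used to adjust counts.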